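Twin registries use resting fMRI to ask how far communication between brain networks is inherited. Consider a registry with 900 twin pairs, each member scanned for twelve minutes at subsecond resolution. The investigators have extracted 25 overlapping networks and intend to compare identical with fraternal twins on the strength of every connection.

Fit stochastic PROFUMO (sPROFUMO) with 100 and 150 modes, beside a 25-mode baseline, before estimating heritability. A broad network houses several signals, and a single time course typically misses half or more of its variance. Blending them is thought to create false connections peculiar to each person, which a twin model could misread as individual environment. Given more modes, sPROFUMO preserves the large networks and overlays their subcomponents. The matrices become sparser and much more alike across participants.

The benefit depends on the added modes remaining populated. Classic PROFUMO may return only around 40, however many were requested. Changing software may not be enough, so also use the full registry, equalise cortical and subcortical smoothness at roughly 5 mm FWHM, and leave individual data unreduced by SVD.

After fitting, tally the usable modes for the group and for each twin, excluding empty maps and artefacts. Correlate individual maps with their group counterparts, treating values below 0.1 as probable noise and those above 0.99 as probable reversion to the prior. Next, assign each baseline mode one spatial partner in the larger fit. These partners are primary and the others secondary, and both belong in the connectivity matrix.

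Calculate partial correlations with an initial Tikhonov parameter of 0.01 and convert them by z = atanh(r). Measure consistency by correlating the upper triangles of unrelated participants. Settle the dimensionality by cross-validated prediction of a trait outside the genetic analysis, keeping each pair within one fold.

Heritability concerns differences between people, so agreement produced by shrinkage toward the group would be no gain. The size of that contribution is unknown. Regress time courses from the data without the prior, rebuild the matrices, and verify that one half of a scan identifies its owner from the other. Then fit the twin models. Do not extend this advice to small registries, more than 150 modes, spatial ICA or hard parcellations.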